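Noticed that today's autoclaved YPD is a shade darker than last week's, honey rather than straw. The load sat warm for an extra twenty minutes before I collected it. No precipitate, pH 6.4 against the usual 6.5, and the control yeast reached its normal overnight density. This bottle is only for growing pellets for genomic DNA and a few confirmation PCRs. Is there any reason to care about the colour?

No, the bottle is fine for genomic DNA and confirmation PCRs. The extra time warm let the glucose react a little further with amino compounds in the peptone and yeast extract, which is ordinary Maillard browning. A 0.1 pH difference is negligible, and your control has already shown that the yeast grow normally.

Pellet the cells and extract as usual, since the colour goes out with the supernatant.

If you ever need closely matched batches for growth rate measurements, autoclave the yeast extract and peptone in 900 mL, then add 100 mL of sterile 20% glucose after cooling.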